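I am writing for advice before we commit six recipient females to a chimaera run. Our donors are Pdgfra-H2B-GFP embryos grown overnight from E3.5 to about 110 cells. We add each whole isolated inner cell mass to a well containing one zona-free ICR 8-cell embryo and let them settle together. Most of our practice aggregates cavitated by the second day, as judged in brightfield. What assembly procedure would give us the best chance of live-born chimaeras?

An inner cell mass this old has two faces, and its primitive endoderm stays on the embryo's surface if left pointing outward. It takes the place of trophectoderm, giving blastocysts that cavitate and implant but fail to reach term. Your brightfield checks therefore do not establish success.

Stop letting the pairs settle at random. In M2 with 300 µg/ml phytohaemagglutinin, use fluorescence to aim the GFP-positive face at the blastomeres, then attach it with the epiblast pointing away. Confirm the position in the well, and reject embryos that later show surface GFP.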